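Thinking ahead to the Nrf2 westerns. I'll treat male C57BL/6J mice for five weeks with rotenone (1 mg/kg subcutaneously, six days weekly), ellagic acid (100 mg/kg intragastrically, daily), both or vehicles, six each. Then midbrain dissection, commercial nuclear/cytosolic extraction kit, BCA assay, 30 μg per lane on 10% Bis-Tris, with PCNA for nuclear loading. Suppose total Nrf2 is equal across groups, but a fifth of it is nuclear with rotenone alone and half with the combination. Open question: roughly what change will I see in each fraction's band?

Let's give each midbrain 100 units of Nrf2. With rotenone we have 20 nuclear and 80 cytosolic, and with the combination we have 50 and 50. Loading 30 µg samples a larger share of the smaller nuclear protein pool, but that factor cancels when we compare the same fraction between groups, provided yields are similar.

Could cytosolic carryover imitate translocation? If a tenth of the cytosolic Nrf2 contaminated each nuclear extract, we would have 28 and 55 units, or about twofold. Equal contamination therefore shrinks the difference. To manufacture a rise from 20 to 50, we would need nearly 40% carryover in the combination group alone, which is implausible with parallel handling. A tubulin blot would reveal it.

Next we look at PCNA. It tracks proliferation, and adult midbrain is mostly nondividing, so its band may be faint. Rotenone could also raise it through glial proliferation, with ellagic acid opposing that. A 30% lower PCNA signal in the combination would inflate a normalized 2.5-fold change to about 3.6-fold. We don't know that it will shift, and it would not alter the Nrf2 bands themselves, but we should check it against lamin B1 or total protein staining before dividing by it.

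As for the remaining steps, the vehicles are shared, and any reductant in the kit affects the BCA similarly across groups and can be handled with compatible dilutions and matched standards. Far too little ellagic acid should reach the extracts to affect that assay. The gel is suitable for Nrf2, which usually runs at about 95 to 110 kDa.

So, relative to rotenone alone, we expect the combination's nuclear band to be roughly 2.5 times as strong and its cytosolic band roughly 0.63 times as strong, a fall of nearly 40%. The nuclear rise should be obvious, while the cytosolic fall may need densitometry.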